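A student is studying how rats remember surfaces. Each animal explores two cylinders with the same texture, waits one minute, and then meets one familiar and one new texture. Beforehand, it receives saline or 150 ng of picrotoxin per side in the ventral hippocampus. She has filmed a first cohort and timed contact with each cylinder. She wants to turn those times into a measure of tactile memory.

Establish that the rats were free of seizure signs and sampled normally before treating any score as memory. The reason follows from how contact times arise.

In a simple model, familiar contact is F = a and novel contact is N = a(1 + p), where a is general exploration and p is the extra pull of novelty. Then D = (N − F)/(N + F) = p/(2 + p). General exploration cancels, but p still depends on learning the first texture, retaining it and responding to change. Ventral picrotoxin at this nominally subconvulsive dose can curtail sampling and provoke seizure-related signs in most rats, even unstressed ones. D can therefore fall with retention intact, and each contribution needs its own check.

1. Pilot the dose at your site, reducing it if signs occur. Even 100 ng may be too much.
2. Observe from infusion onward, since onset takes 5–30 minutes. Review existing films for wet dog shakes, facial twitches, wild running, clonus and loss of posture. Nonconvulsive seizures require electrical recording.
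3. Fix exclusions beforehand, including convulsions and less than 5 seconds of contact in either phase. Tabulate signs for all infused rats, and see whether milder ones predict low D.
4. Compare sampling and line crossings between treatments. About 30 seconds suggests adequate exposure but cannot cancel a group difference.
5. Compare D directly, test the treatment-by-object interaction on raw times, and examine each cylinder separately. Rising F suggests forgetting, while falling N may mean altered salience.
6. Add counterbalanced muscimol sessions, because dorsal inactivation can impair even one-minute recognition. Impairment under picrotoxin alone suggests disturbance of connected regions.

If the drop in D cannot be separated from signs or poor sampling, call it impaired novelty preference and list them. The evidence is narrow and inconsistent across laboratories, so use the pilot to check that it applies to textures.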